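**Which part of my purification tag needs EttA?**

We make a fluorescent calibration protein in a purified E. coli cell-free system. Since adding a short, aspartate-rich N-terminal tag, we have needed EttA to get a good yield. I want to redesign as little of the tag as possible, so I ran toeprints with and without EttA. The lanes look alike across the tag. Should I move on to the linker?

**Best answer:** Don't rule out the tag yet. Ribosomes may be dropping off there, leaving no toeprint. Repeat with buffer, 5 µM active EttA and 5 µM EttA-EQ2, on both your construct and one with the aspartates swapped for asparagines. EQ2 cannot hydrolyse ATP to let go, so it can pin ribosomes at the trouble spot. You will also get a start-codon band, and should use less EQ2 if that is all you see. An internal EQ2 band unique to the acidic tag locates a candidate site. Test single substitutions before redesigning, since position alone won't identify the culprit.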